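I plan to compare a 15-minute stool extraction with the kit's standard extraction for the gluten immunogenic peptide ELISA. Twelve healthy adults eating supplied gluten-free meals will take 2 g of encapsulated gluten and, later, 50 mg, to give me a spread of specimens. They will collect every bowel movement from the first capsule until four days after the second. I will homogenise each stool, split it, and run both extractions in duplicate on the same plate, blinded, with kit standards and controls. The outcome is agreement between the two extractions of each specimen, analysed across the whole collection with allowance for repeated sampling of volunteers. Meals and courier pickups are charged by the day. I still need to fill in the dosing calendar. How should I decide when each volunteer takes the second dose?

Peptides from the 2 g dose will probably appear in stool over several days, and longer in anyone with slow transit, so an early second dose will overlap with them. My instinct is to wait for clearance. But I am comparing two extractions of the same homogenised stool, and whichever capsule the peptides came from, both halves receive the same mixture. I never need to attribute a result to a dose, so carryover does not bias the comparison. The same goes for accidental dietary gluten.

Overlap could matter if it left me with only high concentrations. The 50 mg dose is there to provide low positives, and taking it almost immediately would probably send both doses into the same stools. However, the declining tail of the large dose also supplies middle and low concentrations, and I am collecting every bowel movement. With a gap of a couple of days, the small dose should arrive as that tail falls, and four further days of collection should take most volunteers down towards the quantification limit. A full washout would mainly buy extra negative stools, which say little about extraction agreement while adding meal and courier charges.

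Could peptides that linger in the gut be further digested, or held in drier stool, and so be harder to extract in 15 minutes? Possibly, but that would be a real difference between the methods, and one I want represented. Neighbouring stools from one person will also resemble each other, which my allowance for repeated sampling already covers.

I will therefore set the interval by cost and convenience, with no washout or negative test required. Everyone will take the second dose 48 hours after the first, giving six days of collection that I can book in advance. I am sure that overlap leaves the paired comparison valid, and reasonably confident that this schedule will give the spread I need.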